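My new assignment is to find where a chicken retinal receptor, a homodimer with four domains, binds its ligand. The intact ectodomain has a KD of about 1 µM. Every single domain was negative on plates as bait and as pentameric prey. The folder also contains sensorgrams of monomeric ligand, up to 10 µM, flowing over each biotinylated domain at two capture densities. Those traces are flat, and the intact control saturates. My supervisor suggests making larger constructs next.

Most people would now try adjacent pairs and forced dimers. I would hesitate if the negatives came only from plates, because a domain taken from a homodimer can fail there in both orientations yet bind well by surface plasmon resonance (SPR). But the sensorgrams show that every domain has already had that test, at two densities, with enough ligand and a working control. I can go ahead as suggested.

1. I will check each domain's folding by circular dichroism and its oligomeric state by gel filtration with light scattering. A misfolded domain needs new boundaries before its negative means much.
2. I will make biotinylated pairs covering domains 1–2, 2–3 and 3–4, since some neighbours bind only together. I will also make a forced dimer of each single domain and confirm that it assembles.
3. On a streptavidin chip, I will capture about 150 response units of the appropriate tag-only reference. Each construct, including the intact ectodomain, gets a target of 150 × construct mass / reference mass.
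4. I will gel-filter the monomeric ligand just before use, because aggregates inflate apparent affinity. Injections will span 0.1 to 10 µM, at 20 µl/min for equilibrium and 100 µl/min for kinetics.
5. I will fit reference-subtracted plateaus to R = Rmax × C / (KD + C), with C as ligand concentration, and compare KD and dissociation rate with the intact control.
6. I will compare Rmax with captured response × ligand mass / construct mass to estimate the active fraction.
7. I will check that duplicates overlay after regeneration, then repeat with independent preparations.

If a pair binds with near-intact affinity, I will place the main site within that pair. If only a forced dimer binds, I will assign the site to that domain and investigate how pairing contributes.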